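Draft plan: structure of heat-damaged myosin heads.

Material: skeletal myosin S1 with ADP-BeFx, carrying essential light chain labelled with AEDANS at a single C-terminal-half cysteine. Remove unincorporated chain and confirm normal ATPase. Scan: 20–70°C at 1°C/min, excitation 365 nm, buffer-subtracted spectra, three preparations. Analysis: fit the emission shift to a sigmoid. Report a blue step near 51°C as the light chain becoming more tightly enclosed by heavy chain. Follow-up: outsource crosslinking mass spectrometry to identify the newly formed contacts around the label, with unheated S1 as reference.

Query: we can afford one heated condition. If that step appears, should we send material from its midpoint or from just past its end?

A blue shift tells me that AEDANS sees a less polar or less mobile environment, but not which protein provides it. Removing unincorporated chain and checking ATPase establish good starting material, and excitation at 365 nm avoids tryptophan. None of this establishes where the label is at 51°C.

The essential light chain is held noncovalently around a heavy chain helix. ADP-BeFx stabilises the motor domain considerably, so a step near 51°C could well be the light chain region melting before the motor does. I would expect that to loosen or release the chain. A released chain could collapse around its own label or associate with other chains, while the bared heavy chain helix would encourage aggregation. Any of these could give a smooth, reproducible blue step without tighter enclosure within a head.

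That matters more than the choice of temperature. At the midpoint I would have a mixture with plenty of native contacts already present in the reference. Past the end I would have more converted material, but possibly free light chain and aggregated heavy chain. Ordinary crosslinking mass spectrometry cannot tell contacts within one head from contacts between heads, so it could appear to confirm the proposed structure either way.

I think release or aggregation is more likely than specific enclosure, though the spectrum cannot decide. I would send neither sample on the strength of the step alone. First I would heat an aliquot along the same ramp to just past the step and run size exclusion, tracking how much label is recovered with heavy chain. If the blue-shifted label stays with monomeric S1, I would send that fraction from just past the end. Otherwise I would save the money and report only a change in the label's environment.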